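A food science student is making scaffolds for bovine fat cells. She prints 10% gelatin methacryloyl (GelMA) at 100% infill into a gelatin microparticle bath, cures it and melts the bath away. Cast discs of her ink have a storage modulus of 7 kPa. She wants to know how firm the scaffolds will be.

Bath-printed GelMA can be over ten times softer than the same ink cast, probably because trapped particles melt and leave pores.

**What should she expect?** Dividing by 15–20 gives roughly 0.4 kPa, possibly less, as an order-of-magnitude estimate.

**Wouldn't a modest porosity correction suffice at full infill?** No. Infill describes only the toolpath, and such corrections badly underestimate the loss.

**How can she check?** The factor rests on narrow evidence, so she should measure released prints beside castings under matched conditions and use her own ratio.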